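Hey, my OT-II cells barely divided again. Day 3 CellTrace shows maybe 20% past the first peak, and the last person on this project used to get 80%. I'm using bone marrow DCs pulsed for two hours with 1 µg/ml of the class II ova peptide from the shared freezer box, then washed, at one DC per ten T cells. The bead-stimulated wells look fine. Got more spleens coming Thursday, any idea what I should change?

My bet is too little peptide left on the DCs. OT-II cells need a fairly high dose, and 1 µg/ml followed by a wash can be marginal, especially from a much-thawed shared tube. Get fresh OVA 323-339, make single-use aliquots, and either pulse at 10 µg/ml or leave 1 µg/ml in the culture.

Next I'd suspect the DCs. Mature them overnight with 100 ng/ml LPS before pulsing, and check that they're viable, high for MHC II and CD86, and from an I-Ab mouse. Also stain the T cells for CD4, Vα2 and Vβ5, because beads will drive them whether or not they carry the right TCR.

On Thursday, put 50,000 T cells and 10,000 DCs in each round-bottom well, with 50 µM 2-mercaptoethanol in the medium. Compare old and fresh peptide left in at 0.1, 1 and 10 µg/ml, alongside your usual pulse, no peptide and beads. Add a few wells of whole labeled OT-II splenocytes with fresh peptide, which bypasses your DCs and makes a handy fallback.

If only fresh peptide works, bin the old tube. If both work when left in, it was the pulse, and if only the splenocytes work, it's the DCs. A spare well stained for CD69 on Friday will give you an early answer, and it's worth reading CellTrace on day 4 too.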